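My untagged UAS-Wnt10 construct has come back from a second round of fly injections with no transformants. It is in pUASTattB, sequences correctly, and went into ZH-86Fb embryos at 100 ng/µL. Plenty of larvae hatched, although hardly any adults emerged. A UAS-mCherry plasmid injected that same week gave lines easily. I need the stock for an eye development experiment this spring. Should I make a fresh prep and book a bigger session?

Reclone first, using an attB UAS vector with gypsy insulators at both ends of the cassette, and make that your starting choice for Wnts. Losses after hatching suggest toxicity. Untagged Wnt10, like Wg, Wnt2, Wnt4 and Wnt6, can kill in pUASTattB with no driver present, most likely because hsp70 is never entirely off. Bigger sessions, less plasmid and cooler vials may change nothing, whereas insulation can give lines.

Results aren't uniform across labs, and Wg has worked in your current vector. Confirm the fix by comparing pupation and adult emergence with mCherry in the new backbone.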